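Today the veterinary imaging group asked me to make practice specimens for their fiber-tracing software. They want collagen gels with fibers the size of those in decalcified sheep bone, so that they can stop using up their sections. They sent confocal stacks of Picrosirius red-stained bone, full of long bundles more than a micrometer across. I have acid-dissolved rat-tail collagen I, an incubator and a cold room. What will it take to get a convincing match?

My first thought is the cold room, since collagen makes larger fibers at 4 °C. But that is unlikely to get me as far as bone bundles. I need crowding, specifically 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, with gelation at 37 °C.

I must resist reaching for a bigger polymer to get bigger fibers. With occupancy held constant, the order runs the other way: 8 kDa bundles strongly, 35–300 kDa less so, and 1000 kDa leaves short microfibers. Viscosity may be the reason. Collagen on its own would be finer still.

I will begin by running ridge detection on the bone stacks to get target widths and lengths.

Next comes the dose. In mg/mL, it is the occupancy fraction times molar mass, divided by 2.52 times the hydrodynamic radius cubed. Taking 2.5 nm, I get 1 × 8000 / (2.52 × 2.5³), or about 200. A 10% error in radius shifts that by around 30%, so my pilot will include 150, 200 and 250 mg/mL.

For each, I will prepare PEG in PBS at double the intended level. I will bring the collagen to pH 7.5 and 2.25 mg/mL, then combine equal volumes, ending near 1.1 mg/mL. The cast gels get an hour in the incubator followed by two PBS washes. If the group wants denser specimens, I will start at twice their desired collagen concentration and inspect the fibers again. A gel with 400 Da PEG at the same osmotic pressure will be my fine-mesh reference.

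Then I will collect confocal reflectance images and analyze them exactly as I did the bone, watching for fibers that leave the field or are too thin to resolve. That check matters, because the trends come from just one laboratory. Should I overshoot, I will move up in PEG size while keeping occupancy at 100%.

My handover note will explain that I matched only width and length, so density and alignment may differ from bone. I will include a stiffness measurement too, expecting several times that of a fine gel.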